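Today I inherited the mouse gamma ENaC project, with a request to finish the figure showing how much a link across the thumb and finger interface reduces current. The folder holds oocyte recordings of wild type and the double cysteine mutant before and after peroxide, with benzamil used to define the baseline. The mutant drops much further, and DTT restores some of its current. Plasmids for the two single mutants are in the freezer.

I could divide by wild type today, but the incomplete recovery bothers me. Peroxide may be inhibiting through just one of the new cysteines, perhaps oxidizing it beyond the reach of DTT. My ratio would count that as linking and come out too large.

I need those singles expressed. All four constructs will get 0.045% peroxide for three minutes, a minute's wash and two minutes of 10 mM DTT. Extra loss that persists in either single would expose the side reaction.

More important, I want a measurement that avoids the damage. On fresh cells I'll use 1 µM copper sulfate for about 40 seconds, then a wash and a minute of DTT. That dose is only established for one pair, so wild type goes first. If the controls hold steady and the double stays inhibited until DTT arrives, copper supplies the figure, labeled as whole-cell inhibition.

I'll compare it with corrected peroxide inhibition, 1 − (R_double × R_wildtype) / (R_single1 × R_single2), where R is the fraction of benzamil-sensitive current remaining. That is only approximate, since both reactions compete for one thiol.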